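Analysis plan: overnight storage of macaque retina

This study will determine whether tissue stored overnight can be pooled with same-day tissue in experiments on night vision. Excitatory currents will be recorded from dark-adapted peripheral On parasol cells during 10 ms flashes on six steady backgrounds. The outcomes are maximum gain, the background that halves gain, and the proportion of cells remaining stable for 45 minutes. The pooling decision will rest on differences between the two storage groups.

Stability will be judged on a reference background of about 0.05 isomerizations per rod per second, presented with fixed flashes immediately after the initial dark series and after each test background. Following bright backgrounds, reference gain must plateau before assessment. Persistent departures from the first reference block beyond trial-to-trial uncertainty will count as instability, and the affected stretches will be excluded.

Returns to darkness will play no part in this decision. Weak dark responses are nonlinearly suppressed, and earlier illumination appears to lessen that suppression even when bleaching is negligible. The resulting increase could offset rundown and make deteriorating stored tissue look acceptable, or cause sound cells to fail. Its magnitude and duration are not well established.

All dark data will therefore be acquired at several flash strengths before a piece receives any background.

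Each response will have its preflash baseline subtracted and be divided by flash strength. Per-cell fits of G = Gmax/(1 + I/I0), with I the background, will supply maximum gain Gmax and halving background I0 for the group comparison. Gmax will remain free because dark gain falls slightly short of the peak.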